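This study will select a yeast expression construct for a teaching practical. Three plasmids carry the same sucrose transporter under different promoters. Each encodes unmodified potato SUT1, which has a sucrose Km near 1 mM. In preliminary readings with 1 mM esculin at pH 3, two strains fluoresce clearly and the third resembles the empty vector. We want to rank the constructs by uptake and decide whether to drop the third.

We will compare each construct with matched empty-vector cells at the standard 1 mM esculin. That concentration becomes misleading with low-affinity transporters, such as the SUT4 clade, which can be functional yet remain at background until esculin is raised to around 8 mM. All our plasmids encode the same high-affinity SUT1, and a promoter does not alter the protein's affinity. The two bright strains already show that this very protein is detectable under our conditions, so no increase is needed.

The measurements and analysis will proceed as follows.

1. We will grow independent transformants of all four strains to similar densities and pellet them.
2. Each pellet will receive 200 µL of 1 mM esculin in 25 mM citrate buffer at pH 3, without added calcium, and will be shaken at 30 °C for 60 minutes.
3. Cells will be collected at 1,300 × g for five minutes, given two 200 µL buffer washes and resuspended.
4. Fluorescence will be recorded with excitation at 367 nm and emission at 454 nm. We will divide by OD600 and subtract the mean empty-vector value from the same plate.
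5. Parallel wells will contain 20 mM sucrose, glucose or sorbitol during uptake. We will accept the signal as specific if sucrose reduces it clearly more than the other two.
6. Constructs will be ranked by mean corrected fluorescence, with the spread among transformants shown.

Results with esculin are mixed across laboratories, so whoever runs the assay should confirm that the ranking repeats on another day.

If the third strain remains at background, we will report that its construct gives no detectable uptake and drop it. The practical will use the construct with the strongest reproducible signal.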